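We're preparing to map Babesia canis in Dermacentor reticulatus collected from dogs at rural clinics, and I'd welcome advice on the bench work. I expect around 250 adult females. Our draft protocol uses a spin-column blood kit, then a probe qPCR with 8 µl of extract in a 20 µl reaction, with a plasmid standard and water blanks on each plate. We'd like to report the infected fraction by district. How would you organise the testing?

Spike a set of your negative extracts before you calculate any district's figure. In female Ixodes ricinus from dogs and cats, extract at the same share of the reaction can completely block Borrelia or Anaplasma qPCR, even if the tick is flat. Results differ between labs, and the effect isn't established for your tick or assay. Your standard and blanks would miss it, as neither contains tick extract.

Pick about 20 negatives across feeding stages. Add Babesia plasmid to the master mix at a level near the loads you care about that still amplifies reliably. Run each extract at 8 µl and at 1.6 µl, a fivefold reduction, next to a plasmid-only control. Record both missing curves and late Cq values.

If all behave like the control, keep your protocol and spot-check later batches. If trouble remains at 1.6 µl, try further dilution or re-purification and spike again. If 1.6 µl clears it, keep the 8 µl screen for light infections, rerun every negative at 1.6 µl, and map positives from both runs.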